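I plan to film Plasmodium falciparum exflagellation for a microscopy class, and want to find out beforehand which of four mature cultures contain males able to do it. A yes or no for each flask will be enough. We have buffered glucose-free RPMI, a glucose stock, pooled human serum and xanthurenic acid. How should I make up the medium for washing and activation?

With those ingredients, a nutrient you add on purpose will also arrive by a second route. That misleads when a conclusion rests on some group having gone without it. Supposedly unfed tadpoles, for instance, can fill their guts in clean-looking water, possibly with microbes, so their growth can't safely be credited to yolk alone. Likewise, 10% serum brings about 500 µM glucose, enough for full exflagellation. A test of glucose dependence therefore calls for 0.1% serum, since omitting it entirely makes counts erratic.

You, however, are asking only whether the males can perform. They may well burn glucose from the serum, but a flask that produces centres earns a yes wherever the fuel came from.

Make the customary medium, with 2 g/L glucose and 10% serum. Wash at 37°C, activate at room temperature with 100 µM xanthurenic acid, and look for centres at 20 minutes.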